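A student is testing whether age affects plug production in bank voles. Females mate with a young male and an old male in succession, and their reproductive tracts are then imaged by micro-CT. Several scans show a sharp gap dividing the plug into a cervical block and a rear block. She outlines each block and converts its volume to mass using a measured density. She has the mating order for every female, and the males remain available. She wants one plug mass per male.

A plug can divide cleanly at a place that is not the boundary between two ejaculates. In bank voles, the cervical block can include material from both males, while the rear block is only part of the second male's deposit.

**1. Can she assign the blocks using mating order?**

No. A scan shows where material lies without identifying who made it. Any second-male material in the cervical block would be subtracted from his plug and added to his rival's retained material. Neither volume nor mass reveals that amount, or how much of the first plug was dislodged. The evidence is too sparse to supply a correction factor.

**2. What should she record, and how can she test the age effect?**

She should list block positions, masses and totals, but leave both males' individual masses missing for every suspected mixture. She reports how many such cases were dropped from the individual analysis and keeps them for retention analyses, with image-based judgements marked unconfirmed.

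To compare ages, she gives each male at least a week's rest and measures his plug from a single mating. She could instead use seminal vesicle mass, once she has shown that it predicts single-male plug mass in her voles.

**3. How could she establish origin in future matings?**

She needs labelling, even for unbroken plugs, which are usually the second male's but can be fused. One male eats a diet with half its lysine carbon-13 labelled for at least 40 days, while his rival eats the unlabelled equivalent. She samples both halves of each block, or both ends of an unbroken plug, for trypsin digestion and mass spectrometry.

For an abundant, single-lysine plug peptide found in all samples, heavy and light peak areas H and L give the labelled male's share as H / [r(H + L)]. Here r is his own protein's heavy fraction, which single matings should confirm is near 0.5. Other plug peptides should give similar answers. Each share describes only the sampled spot and cannot reliably be scaled to a whole mixed plug.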